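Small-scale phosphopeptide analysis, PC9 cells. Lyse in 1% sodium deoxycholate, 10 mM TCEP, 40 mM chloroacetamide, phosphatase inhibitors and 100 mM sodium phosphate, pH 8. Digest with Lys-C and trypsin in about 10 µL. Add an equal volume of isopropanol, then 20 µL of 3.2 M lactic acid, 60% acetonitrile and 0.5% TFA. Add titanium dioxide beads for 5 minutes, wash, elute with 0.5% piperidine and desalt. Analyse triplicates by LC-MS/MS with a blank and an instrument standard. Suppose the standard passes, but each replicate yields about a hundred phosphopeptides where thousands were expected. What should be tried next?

Since the instrument standard passes, let's follow what reaches the beads. Nothing is removed before enrichment, so 10 µL of 100 mM phosphate delivers 1 µmol, at about 25 mM during binding. Micrograms of digest contain, roughly, picomoles to tens of picomoles of phosphopeptides. Titanium dioxide binds inorganic phosphate through the same interaction, even in acid, so we have a competitor in at least ten-thousandfold excess. Lactic acid suppresses nonspecific binding but cannot prevent this.

We could also lose peptides with acid-precipitated deoxycholate, but the isopropanol and acetonitrile should keep it dissolved. Losses after piperidine elution are possible if we desalt without acidifying, although that is easily checked and less compelling than the phosphate excess.

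Most likely, our phosphopeptides are leaving in the unbound fraction. We should replace sodium phosphate with 100 mM Tris-HCl at about pH 8.5, omit phosphate, pyrophosphate and glycerophosphate from the inhibitors, and remove residual PBS from the cells. Running both buffers side by side should show counts recovering towards thousands with Tris. For existing digests or saved unbound fractions, we can remove organic solvent and deoxycholate, desalt on C18 and enrich with fresh beads.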